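Fluorescent fusions of a protein and its point mutant can have different donor lifetimes with no acceptor present, and the gap can be as large as the FRET effect itself. This puts at risk any lifetime FRET comparison that uses one wild-type donor-only reference for several variants. It happens with the GFP-tagged receptor TGR5. Its Y111A construct, mutated far in sequence from the flexibly linked tag, has a donor lifetime about 0.4 ns longer than wild type and redder emission, while Y111F has the wild-type lifetime. Both mutants reach the membrane and signal normally, so those assays give no warning. The cause of the shift is unknown, including whether the mutation itself is responsible.

The cost follows from arithmetic. A reference shorter than the true donor lifetime underestimates FRET, and a longer one overestimates it. If a donor were quenched from 2.8 to 2.4 ns, it would have about 14% FRET, but would read as zero against a 2.4 ns reference. You would conclude that a mutant had lost an interaction it still has. Negative efficiencies should alert you to a mismatch, but plausible values do not rule one out. Giving each variant its own reference is a workable remedy, whatever causes the shift.

1. Prepare a donor-only sample for every variant, alongside its donor-plus-acceptor sample, in each session. Use the same donor construct in both.

2. Compare donor-only lifetimes in about ten cells per variant, using the same compartment and settings. Share a reference only if they agree to well within the FRET effect you want to detect.

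3. Calculate each variant's efficiency as E = 1 − τDA/τD, where τDA is its lifetime with acceptor and τD is its own donor-only lifetime. Use amplitude-weighted lifetimes for both. If you analyze whole decays, use that variant's own donor-only decay. Compare efficiencies across variants, because raw lifetimes mix baseline differences with FRET.

4. If a baseline differs, record that construct's emission spectrum. Correct intensity-based FRET measures for any spectral shift, and revisit the Förster radius before calculating distances.

The shift is known for one construct of one receptor in one cell line. That does not tell you how often it occurs with other proteins, tags or cells, or that they are safe. Even when a mutation is far in sequence from the tag and the protein traffics and signals normally, give the variant its own donor-only reference until you have shown that the baselines match.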